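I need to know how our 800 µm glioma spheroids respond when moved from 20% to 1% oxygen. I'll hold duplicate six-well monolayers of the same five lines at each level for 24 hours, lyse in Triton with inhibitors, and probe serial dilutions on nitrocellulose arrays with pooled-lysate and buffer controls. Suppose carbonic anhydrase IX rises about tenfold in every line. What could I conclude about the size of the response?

A fold change depends on the starting level as much as the final one. In a monolayer at 20% oxygen, nearly all cells are well supplied, HIF-1α is degraded and carbonic anhydrase IX (CAIX) is usually low. Moving to 1% switches on the whole population together, and your dilution series should measure that rise well.

What concerns me is whether flat cultures share the spheroids' starting point. For a small aggregate they might, but oxygen typically penetrates only about 150 to 200 µm into respiring tissue, and your spheroids have a radius of 400 µm. Even at 20% oxygen, they are likely to have a hypoxic interior already expressing CAIX, possibly around a necrotic centre. The protein is long-lived, so it accumulates there.

That is enough to alter the number substantially. As a rough illustration, if a fifth of the viable cells are already induced tenfold, the spheroid baseline is 0.8 × 1 + 0.2 × 10 = 2.8 times the uninduced level. Inducing every cell then gives only about a 3.6-fold rise. At 1% oxygen, the interior may also become anoxic and die, further changing which cells contribute protein. Agreement across five lines cannot address this, because all five monolayers lack the gradient.

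To get the figure you need, move size-matched spheroids to 1% for 24 hours, keep others at 20%, and run both on the same arrays after confirming complete lysis. Staining sections for CAIX and pimonidazole would show how much was hypoxic beforehand.

From the planned experiment, you could conclude that these lines induce CAIX about tenfold as monolayers. The spheroids will probably show a smaller fold rise, coming mainly from their outer cells, and its size has to be measured in the spheroids themselves.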